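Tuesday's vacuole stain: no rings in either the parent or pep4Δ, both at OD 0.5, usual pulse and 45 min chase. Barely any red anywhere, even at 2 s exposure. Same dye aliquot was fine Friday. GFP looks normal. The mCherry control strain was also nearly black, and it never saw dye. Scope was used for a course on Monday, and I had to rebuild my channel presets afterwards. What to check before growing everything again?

Check the red light path first, especially your rebuilt preset. The dark mCherry control points to the microscope, since it doesn't depend on staining.

Using that strain or a red fluorescent slide, check in this order:

- Compare the preset with Friday's image metadata, and restore the excitation, power, dichroic, emission filter and camera settings.
- Select the red channel manually. If green or yellow light doesn't reach the slide, check that source and its shutter.
- Look for a cube swapped or left unseated during the course.

FM4-64 needs roughly 510 to 560 nm excitation and emission collected above about 620 nm. Once mCherry is bright, try any leftover stained cells, then export the preset. If it stays dark, try the slide on another microscope and contact whoever maintains yours.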